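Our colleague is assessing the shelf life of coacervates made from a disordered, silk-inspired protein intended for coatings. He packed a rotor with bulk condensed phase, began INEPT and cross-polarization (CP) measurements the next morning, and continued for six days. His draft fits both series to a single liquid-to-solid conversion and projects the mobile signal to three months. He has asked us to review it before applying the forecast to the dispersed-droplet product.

The main weakness is that the model forces INEPT to fall whenever solid forms. In aging condensates, INEPT can instead gain area and resolution over weeks, and keep doing so once CP is constant. The probable reason is quicker tumbling of the protein that is still fluid. Six days of data cannot exclude this, so the forecast could point the wrong way.

We recommend the following revisions.

First, uncouple the curves. Let CP grow to a plateau, and let INEPT dip and recover. Estimate their early slopes separately too. These need not cancel, perhaps because solid draws on protein whose intermediate motion hides it from both measurements.

Second, repeat the start. Collect both spectra as soon as the rotor is packed and frequently for two days. An overnight wait misses solid that forms within hours, and even an immediate spectrum may contain some.

Third, measure across the full three months, whatever CP does. Treat differences of around 10% between sessions as within uncertainty.

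Fourth, distinguish amount from motion. Compare integrals and linewidths, watching for emerging J multiplets. Measure the proton and carbon transverse relaxation times, then divide INEPT area by exp(−tH/T2H − tC/T2C), using the total transfer delays tH and tC. A gain that vanishes after division needs no extra liquid to explain it.

Fifth, age spare aliquots alongside the rotor. Inspect them for surviving condensate, and examine their supernatants on gels for fragments or increasing full-length protein. Breakdown and dissolution can also narrow peaks.

Finally, measure the dispersed product itself. Bulk material may build CP more slowly, with hardly any INEPT dip and a smaller late gain, plausibly because it has less surface.

Support for this behavior is narrow, and other groups' findings are mixed. A silk-like protein might solidify throughout, so he should let the extended measurements decide before quoting a shelf life.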